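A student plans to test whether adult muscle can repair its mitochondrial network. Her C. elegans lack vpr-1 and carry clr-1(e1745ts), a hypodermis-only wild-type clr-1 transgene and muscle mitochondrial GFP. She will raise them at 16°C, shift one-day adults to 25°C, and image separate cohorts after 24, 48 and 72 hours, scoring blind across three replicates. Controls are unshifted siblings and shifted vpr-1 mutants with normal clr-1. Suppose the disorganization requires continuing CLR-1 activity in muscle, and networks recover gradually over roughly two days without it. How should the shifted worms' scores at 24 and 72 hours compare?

At 25°C the mutant receptor loses function in muscle, while the hypodermal transgene prevents the fluid accumulation that would otherwise make the worms sick. Because disorganization needs continuing CLR-1 activity, repair should begin once that activity falls.

Could slow inactivation account for the 24-hour score? It would have to take most of a day, whereas plates warm within roughly an hour and temperature-sensitive proteins typically lose function over minutes to hours. That lag is small beside a two-day recovery. Even a half-day delay would only make the 24-hour worms look less repaired, and would still leave time to finish by 72 hours, so the comparison would keep its direction.

The shifted worms should therefore show partial recovery at 24 hours and clearly better, near-normal networks at 72 hours, with most of the improvement present by 48 hours. Unshifted siblings and shifted vpr-1 mutants with normal clr-1 should remain disorganized throughout.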